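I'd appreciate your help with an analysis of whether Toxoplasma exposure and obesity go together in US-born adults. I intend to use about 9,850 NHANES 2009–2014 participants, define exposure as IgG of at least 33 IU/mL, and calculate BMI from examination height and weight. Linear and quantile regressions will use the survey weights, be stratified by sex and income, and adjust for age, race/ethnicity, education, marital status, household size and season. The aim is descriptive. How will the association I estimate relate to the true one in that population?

NHANES is a probability sample of the civilian, non-institutionalised population, and its weights account for unequal selection and nonresponse. Toxoplasma IgG persists for years, making it a good marker of past infection, while measured height and weight avoid self-reporting bias.

BMI does count muscle along with fat. For that to create a link, though, seropositive people would have to be appreciably more muscular than seronegative people of the same sex, income group, age, race/ethnicity and education. There is little reason to expect a difference of that size, and people who reach a BMI of 30 through muscle alone are a small share of adults classed as obese. Misclassification shared by both groups would at most slightly weaken an obesity contrast, and your regressions on continuous BMI don't depend on that cutoff anyway.

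Your estimates should therefore match the true adjusted association in US-born adults during 2009–2014, within sampling error. The linear models will give the difference in mean BMI by serostatus in each sex and income group, and the quantile models will show whether that difference changes towards the heavy end of the distribution. Divide the two-year examination weights by three, treat US-born adults as a survey subpopulation, and use the design strata and clusters for standard errors. With roughly a thousand seropositive participants split among the groups, expect 95% intervals on the mean differences of very roughly one BMI unit either side.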